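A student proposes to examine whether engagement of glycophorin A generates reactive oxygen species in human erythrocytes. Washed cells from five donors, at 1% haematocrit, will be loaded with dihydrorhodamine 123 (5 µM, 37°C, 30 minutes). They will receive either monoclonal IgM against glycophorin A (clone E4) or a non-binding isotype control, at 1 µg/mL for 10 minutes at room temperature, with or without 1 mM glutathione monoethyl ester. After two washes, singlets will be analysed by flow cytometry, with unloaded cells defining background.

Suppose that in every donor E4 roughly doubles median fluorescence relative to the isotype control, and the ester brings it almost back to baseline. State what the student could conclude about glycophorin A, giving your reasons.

Dihydrorhodamine 123 becomes fluorescent when oxidised, so a higher signal per cell indicates more probe oxidation. The isotype control shares the loading, incubation and washes, which ties the increase to E4 binding, and the response is consistent across five donors.

An IgM against such an abundant surface protein can agglutinate erythrocytes, and two cells counted as one event would give about twice the fluorescence with no change in chemistry. To double the median, however, clumps would have to make up around half or more of the analysed events despite singlet gating. The ester would also have to disperse them. Although strong reduction can dissociate IgM, a brief exposure to 1 mM of this mild thiol is unlikely to do so. Its effect is much better explained by its entering cells and supporting their antioxidant defences. Agglutination is therefore not a convincing explanation for the result.

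The probe responds to several oxidants, with help from haem catalysis, so it does not identify the species or its source, and twice the fluorescence need not mean exactly twice the production.

The student could reasonably conclude that engaging glycophorin A with this multivalent antibody raises reactive oxygen species in human erythrocytes within minutes, and that a cell-permeant form of glutathione largely suppresses the rise.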